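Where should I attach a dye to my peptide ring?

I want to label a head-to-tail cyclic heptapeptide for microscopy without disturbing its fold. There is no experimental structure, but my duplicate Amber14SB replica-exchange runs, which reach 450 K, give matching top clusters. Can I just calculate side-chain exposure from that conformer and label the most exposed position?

Duplicate simulations of a ring can stall in the same wrong basin, because escape may need adjacent ψ angles to turn simultaneously. Your exposure ranking would inherit that error, and changing solvent need not cure it.

Check for back-and-forth flips, and see whether the cluster survives a hotter ladder, simulated tempering and Amber96 ψ terms, tried individually. Then cluster equal numbers of 300 K frames from Amber96 and Amber14SB under both samplers. False folds usually vary while the native one recurs, so choose your labeling site from the largest pooled cluster.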